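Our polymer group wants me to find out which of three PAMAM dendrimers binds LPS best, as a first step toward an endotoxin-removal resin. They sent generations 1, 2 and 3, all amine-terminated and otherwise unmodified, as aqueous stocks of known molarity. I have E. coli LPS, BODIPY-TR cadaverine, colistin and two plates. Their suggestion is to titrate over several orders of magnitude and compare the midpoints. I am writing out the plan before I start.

My first question is whether more binding will keep giving more fluorescence. That can fail with surfactant-like compounds such as long-tailed monoamines. Their signal may peak near the minimum inhibitory concentration and then sink, probably because released probe becomes concentrated in mixed micelles with LPS. Such compounds call for a low, narrow series and a ranking based on the rising part alone.

These dendrimers, however, are unmodified, water-soluble polycations. Nobody has attached lipid tails, so they lack the surfactant character behind that problem. The broad titration is the right design, and I will run it as follows.

1. I will prepare one batch of LPS and probe in a single buffer for both plates. I will also match the pH of the stocks to that buffer, because dendrimer charge depends on pH.
2. I will make twelve threefold dilutions of each dendrimer and plate them in triplicate, aiming to cover baseline, rise and plateau.
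3. Each plate will carry buffer blanks, LPS plus probe, dendrimer plus probe, and LPS plus probe with 60 µg/mL colistin. I will read every well after the same incubation time and at the same gain.
4. I will calculate 100 × (F − F0)/(Fref − F0). F is the sample fluorescence, F0 comes from LPS plus probe, and Fref comes from the colistin wells.
5. After the routine look at blanks and replicates, I will fit the full curves. If one has not levelled off, I will extend its range upward before quoting a midpoint.
6. I will rank by the molar concentration giving half-maximal displacement, with confidence intervals. I will give mass concentrations too, because the generations differ greatly in size.

The polymer group will get apparent binding strengths under these buffer conditions, measured just as they proposed.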